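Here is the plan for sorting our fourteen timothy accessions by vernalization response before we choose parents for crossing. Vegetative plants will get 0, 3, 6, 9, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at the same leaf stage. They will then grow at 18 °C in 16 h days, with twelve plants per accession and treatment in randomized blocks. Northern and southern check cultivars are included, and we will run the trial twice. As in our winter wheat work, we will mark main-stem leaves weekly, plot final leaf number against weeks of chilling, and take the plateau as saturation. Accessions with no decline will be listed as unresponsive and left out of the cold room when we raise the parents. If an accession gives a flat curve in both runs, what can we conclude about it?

Final leaf number works in winter wheat because the main stem eventually makes an ear, so its leaf count records when the apex switched to flowering. Timothy is a perennial whose shoots can stay vegetative, and can even elongate without producing a head. A count on such a shoot records only how many leaves appeared before you stopped. Since all your plants enter the greenhouse at the same stage, shoots that never flower could give very similar counts across treatments, and so a convincingly flat curve.

That is a real possibility here because timothy depends heavily on long days. Sixteen hours should suit southern material but may be marginal for accessions from the far north, which could remain vegetative however long you chill them. The northern check helps only as far as its daylength requirement matches theirs.

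Even when the main stem heads, it speaks for just one shoot. Chilling may increase the number of other tillers that flower while barely changing the main stem's leaf count. For a crossing parent, that could mean the difference between one head and a useful supply.

Other explanations worry me less. Staggered starts and randomized blocks deal with differences in stage and greenhouse position, and twelve plants in each of two runs make it unlikely that you would miss a large response by chance. Fifteen weeks should also be enough to reveal at least the beginning of a decline. Repeating the trial, however, would simply reproduce a flat curve caused by the wrong daylength or the wrong measure.

On its own, then, a flat curve shows only that chilling did not detectably change main-stem leaf count at 18 °C in 16 h days. I am confident that this is too little to justify skipping the cold room. Run the trial, but record whether and when each main stem heads, treating the count as final only if it does, and count heads per plant at a common date. List an accession as unresponsive under these conditions only if its unchilled plants head about as promptly and abundantly as its chilled ones. If it heads poorly in every treatment, its response remains undetermined, and it should stay in the cold room group.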